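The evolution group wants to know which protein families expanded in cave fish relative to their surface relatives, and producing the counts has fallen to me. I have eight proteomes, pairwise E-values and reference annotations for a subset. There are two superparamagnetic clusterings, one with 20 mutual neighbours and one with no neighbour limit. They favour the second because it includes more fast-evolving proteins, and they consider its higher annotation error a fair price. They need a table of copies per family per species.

An apparent expansion is only as sound as the family's boundary. Lifting the neighbour limit adds edges to well-established families too, so the price may be paid mostly by proteins that were already placed properly. Flagging just the fast-evolving additions would leave those distorted counts in my table.

Before counting copies, I'll separate proteins into shared, gained and lost sets. The difference in errors is the change within the shared set, plus errors in the gained set, minus old errors in the lost set. Newcomers can be mostly correct while the first term dominates, but support for this is narrow, so our own tally matters.

To get the additions without that damage, I'll grow the families in rounds. Pairs with E ≤ 0.1 stay, at distance −1/log10(E). The opening round uses K=2 and 20 spin states. Temperature climbs from almost zero until no cluster survives, in steps of 0.01 with 200 iterations each, continuing from the preceding state. Spin correlations over 0.5 define links between neighbours, and a finer scan should change little.

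Whatever their temperature, I'll keep the clusters that dissolve without yielding two or more subclusters of at least three proteins. Their membership is then fixed. Each sends forward one representative, the member with the least total distance to its fellows, to be clustered with all unassigned proteins at K=6. The same follows at 20, 64 and all neighbours. Representatives count under their original assignment.

Each round gets compared with fixed-K runs for coverage and error. Clusters with at least four annotated proteins take the annotation common to half or more, and error is false positives plus false negatives, divided by true positives plus false negatives. I'll record sensitivity both including and excluding unclustered proteins as misses.

On whole proteomes I may gain coverage without better accuracy, and early errors will persist. I'll stop once additions are too doubtful for copy counts, and only then tabulate by species.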